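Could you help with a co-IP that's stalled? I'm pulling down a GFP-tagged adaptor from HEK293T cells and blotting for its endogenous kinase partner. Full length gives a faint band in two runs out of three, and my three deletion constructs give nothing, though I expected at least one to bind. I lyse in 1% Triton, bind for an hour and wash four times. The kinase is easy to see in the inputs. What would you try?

My best bet is a weak interaction that you're losing in the washes. With full length barely detectable, the deletion negatives aren't interpretable yet, so optimise on full length first.

- To limit dissociation, lyse in 0.3% NP-40 with 100 to 150 mM NaCl and 10% glycerol. Use 1 to 2 mg of fresh lysate, bind to GFP nanobody beads for an hour at 4°C, and do three cold washes within five minutes. Load the whole eluate beside 1% input.
- Binding may need phosphorylation. Add phosphatase inhibitors, including vanadate, and stimulate the pathway before lysis if you can.
- You may be capturing too little bait. Reprobe your existing blots for GFP, and adjust DNA amounts to equalise recovery of intact constructs.

To tell the first two apart, compare your current conditions with the gentle ones, with and without stimulation, including GFP alone for background.

If it's still faint, crosslink PBS-washed cells with 1 mM DSP for 30 minutes at room temperature, quench with 20 mM Tris for 15 minutes, and elute in reducing sample buffer. Failing that, coexpress tagged kinase or use TurboID.

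If full length becomes robust and all three deletions stay negative, binding may need two regions, or the cuts may disrupt a fold, disable a neighbouring site or shorten a necessary linker. Check your boundaries against the AlphaFold model and test whether each deleted region binds alone. For a linker, try an unrelated sequence of the same length. If binding returns, it probably just supplies spacing.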